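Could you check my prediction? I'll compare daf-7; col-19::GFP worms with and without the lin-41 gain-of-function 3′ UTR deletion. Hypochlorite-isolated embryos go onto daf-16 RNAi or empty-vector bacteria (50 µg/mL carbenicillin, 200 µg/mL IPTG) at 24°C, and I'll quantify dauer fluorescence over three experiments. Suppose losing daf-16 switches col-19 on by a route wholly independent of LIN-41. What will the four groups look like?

I'll follow one larva from hatching. It emerges onto the RNAi lawn and feeds through L1 and the extended L2d, while the daf-7 mutation at 24°C steers it towards dauer. It stops eating only at the dauer moult, so it has had roughly two days of double-stranded RNA, and silencing should persist well into arrest.

Will it still be a dauer when I look? If losing DAF-16 let it develop to adulthood, col-19 would come on for the ordinary reason, and the lin-41 allele could then suppress it. But daf-7 arrest runs mainly through DAF-3 and DAF-5, and is much less dependent on DAF-16 than daf-2 arrest is. I expect arrested, if somewhat imperfect, dauers, and any escapers would be easy to exclude by size and gonad development.

Could the lin-41 larva experience a weaker knockdown, making it look suppressed? It would have to eat much less or silence much less efficiently. The deletion frees lin-41 messenger RNA from let-7 repression, but leaves RNA uptake and the silencing machinery intact. Its main effects also arise late in larval life, when let-7 normally accumulates, after this animal has taken its dose. I see no good reason to expect a difference large enough to matter.

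Inside the hypodermis, extra LIN-41 can hold down LIN-29, the usual activator of col-19. In a control dauer that route is already off, so there is little signal to lower. After daf-16 knockdown, the supposed route bypasses LIN-41 altogether, so the extra protein has no hold on it.

I therefore expect both empty-vector groups to be dark or near background, and both daf-16 RNAi groups to be clearly fluorescent, at about the same level with or without the deletion. Individual worms will vary with knockdown, but the rise should be similar in the two strains. Substantial suppression by the deletion would argue against complete independence.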